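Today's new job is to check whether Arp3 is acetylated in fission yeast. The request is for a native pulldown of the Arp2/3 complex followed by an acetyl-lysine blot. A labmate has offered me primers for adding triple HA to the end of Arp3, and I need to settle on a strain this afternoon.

I will keep Arp3 untagged, because a terminal tag can suppress acetylation even when cells grow normally, making a blank blot misleading. That warning rests on the septin Shs1, where even triple HA seems to interfere, so Arp3 may or may not be sensitive.

Instead, I will tag another stable Arp2/3 subunit whose fusion runs well away from Arp3, purify the intact complex, and measure acetyl signal per amount of Arp3 at its verified native band. Arp3-HA is only worth using later if it matches that ratio.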